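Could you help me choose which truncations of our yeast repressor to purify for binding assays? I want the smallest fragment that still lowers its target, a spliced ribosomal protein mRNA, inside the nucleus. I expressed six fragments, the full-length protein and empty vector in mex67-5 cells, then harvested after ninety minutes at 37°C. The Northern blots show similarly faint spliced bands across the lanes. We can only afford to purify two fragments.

Most people would rank those bands, but the nuclear exosome can deplete trapped mRNA even with empty vector, making strong and weak fragments look alike.

Before purifying anything, repeat the panel in mex67-5 rrp6Δ to stabilise retained RNA. Use an empty-vector time course to find the earliest harvest with old mRNA largely gone and spliced signal still plentiful. Rank fragments by 1 − S(fragment)/S(empty vector), where S is SCR1-normalised spliced RNA.

This has not worked for every lab, so first confirm that the deletion raises the control and full-length protein lowers it.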